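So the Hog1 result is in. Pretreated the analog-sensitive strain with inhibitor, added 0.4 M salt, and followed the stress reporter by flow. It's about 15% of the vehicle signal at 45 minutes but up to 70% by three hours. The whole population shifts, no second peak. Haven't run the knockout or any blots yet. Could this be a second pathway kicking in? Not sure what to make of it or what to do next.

It could be, but my first bet is incomplete or fading inhibition of Hog1. Inhibited cells accumulate glycerol poorly, so the stimulus persists and a little residual activity can drive the reporter for hours. Vehicle cells, meanwhile, adapt and switch off. The uniform shift argues against a resistant subpopulation, but doesn't separate leaky inhibition from another pathway.

Look first at the background-subtracted fluorescence rather than percentages. If the vehicle signal has plateaued or fallen, 70% may exaggerate the recovery. A stable fluorescent protein also builds up more in cells that aren't dividing, so check scatter and culture density too.

The deciding experiment is the knockout. Run the analog-sensitive strain and the hog1 deletion, each with and without inhibitor, at 0, 45, 90 and 180 minutes after salt, with no-salt controls. Add one arm with fresh inhibitor every 20 to 30 minutes and another with a higher starting dose. Redose that often because inhibition in liquid can start fading within about one cell cycle, at least with the covalent inhibitor CMK. Evidence for this is mixed and it may not apply to your compound, so check against the single-dose arm. For 1-NM-PP1, about 5 µM is usual, so try 15 to 20 µM as the higher dose. Treat a wild-type strain identically in both arms to control for off-target effects, and match the DMSO additions.

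If the knockout stays flat and extra inhibitor suppresses the rise, it's residual Hog1 activity. Suppression by redosing alone, more than by the same total dose given at the start, suggests the drug is being lost. If the knockout rises similarly, you have Hog1-independent expression, and Msn2/4 would be my first candidate, particularly for a promoter such as HSP12 or CTT1. That would be more surprising for STL1, which depends strongly on Hog1. A flat knockout is less conclusive if it's badly sick, so check viability, and repeat at 0.2 M salt if necessary.

Don't rely on a phospho-Hog1 blot to judge inhibition. Pbs2 still phosphorylates the inhibited kinase, and that signal often stays high because the cells can't adapt. Instead, freeze pellets from the same time course, plus one at 15 minutes, for RT-qPCR of the reporter and endogenous STL1, which will show whether the early block is complete and whether transcription really continues late. For now, the 45-minute result supports a largely Hog1-dependent early response.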